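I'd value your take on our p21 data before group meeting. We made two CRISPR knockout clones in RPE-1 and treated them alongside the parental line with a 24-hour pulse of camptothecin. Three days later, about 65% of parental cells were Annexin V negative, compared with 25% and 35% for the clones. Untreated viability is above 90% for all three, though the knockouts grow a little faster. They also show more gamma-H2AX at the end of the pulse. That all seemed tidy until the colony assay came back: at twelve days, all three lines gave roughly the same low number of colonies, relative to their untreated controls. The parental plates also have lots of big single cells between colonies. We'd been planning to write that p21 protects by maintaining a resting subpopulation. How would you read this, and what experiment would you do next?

My reading is that p21 changes what happens to damaged cells without preserving more that can regrow. Parental cells probably enter senescence, which fits the big single cells, while knockouts continue cycling with damage and die. Annexin V at three days counts both resting and senescent cells as survivors. For now, I'd write that p21 reduces early death without detectably improving clonogenic survival.

A protected resting subpopulation remains possible, because camptothecin mainly kills in S phase, and the faster-growing knockouts may simply have more cells replicating during the pulse. That could also explain their extra gamma-H2AX. However, such a reserve should yield extra colonies, unless it wakes slowly or your dose is so high that the assay has bottomed out.

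Next I'd image all three lines with a CDK2 reporter, from 24 hours before treatment until about a week after washout. Score lineages as already CDK2-low, becoming low after treatment, or persistently cycling. Damage can push many cycling cells into quiescence, and if they survive well, pooling them with those that keep cycling hides the advantage of resting. Compare survival from a fixed time after most have switched, so early deaths don't all count against cycling. Your model predicts that cells already CDK2-low are commoner in the parental line, survive better than persistent cyclers and then divide repeatedly. Senescence predicts that survivors enlarge and stay arrested, so check whether either low group wakes.

Without a reporter, give EdU during the pulse to compare the fraction replicating, and on separate plates stain at day twelve for senescence-associated beta-galactosidase after 48 hours of EdU. Either way, repeat the colony assay over several lower doses, keeping some plates for three weeks. Restoring p21 at near-native levels would strengthen the final claim.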